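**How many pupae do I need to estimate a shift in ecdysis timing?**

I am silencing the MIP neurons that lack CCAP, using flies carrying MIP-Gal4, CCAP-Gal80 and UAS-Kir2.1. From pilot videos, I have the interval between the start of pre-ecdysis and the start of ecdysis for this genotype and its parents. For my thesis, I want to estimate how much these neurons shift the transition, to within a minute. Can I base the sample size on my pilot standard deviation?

**Best answer:** Settle the genotype first, because extra pupae cannot remove a bias. Despite its name, CCAP-Gal80 leaves MIP-Gal4 partly active in the CCAP neurons of abdominal neuromeres 1–4, which start ecdysis. Silencing them stretches a wait of roughly nine minutes to over an hour, or prevents the switch. A leak should therefore push your estimate toward delay and could hide part of an acceleration, although that bias is unmeasured. Even pupae that switch early can have the leak.

Those cells also make both bursicon subunits, and either Pburs-Gal80 or Burs-Gal80 suppresses MIP-Gal4 there. Rebuild with Pburs-Gal80, which has the narrower pattern. This preference comes from qualitative larval staining, so cross in UAS-mCD8-GFP and stain at pupal ecdysis. The spared cells should contain peptide without GFP, and your targets should retain GFP.

Expect the CCAP/MIP cells in neuromeres 8–9 to stay silenced, since they are mapped as lacking bursicon. If you need those spared too, try both Gal80 transgenes, CCAP and Pburs, together and validate that untested pairing. Then repeat the pilot, including parental and no-Gal80 controls, and use its standard deviations.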